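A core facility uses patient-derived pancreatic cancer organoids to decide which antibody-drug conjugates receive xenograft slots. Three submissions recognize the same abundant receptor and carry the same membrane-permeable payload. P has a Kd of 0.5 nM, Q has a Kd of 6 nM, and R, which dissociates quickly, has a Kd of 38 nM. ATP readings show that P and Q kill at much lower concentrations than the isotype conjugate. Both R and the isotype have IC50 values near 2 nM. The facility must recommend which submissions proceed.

**Question 1. What does the viability result establish about R?**

It says little about R's prospects. Nonspecific uptake or free payload kills the organoids at concentrations where R barely engages its receptor. Estimate occupancy as C/(C + Kd), using the isotype IC50 for C. Without avidity, R reaches 2/40, or 5%, while P reaches 80%. In a tumor, however, P is more likely to be trapped beside vessels and removed through its target. R may travel farther and last longer, so even a generous pass/fail rule against isotype could eliminate the best drug.

**Question 2. What should earn a slot?**

A submission qualifies if its antibody internalizes, its conjugate quality is acceptable, and it binds cells specifically after conjugation. The binding titration must extend well above Kd, which means several hundred nanomolar or more for R. Viability assays with isotype and antigen-negative controls serve to describe payload sensitivity and background killing. If slots are scarce, the facility should retain a range of affinities and epitopes.

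**Question 3. How should the winner be identified?**

Give the qualifying conjugates and the isotype conjugate to tumor-bearing mice at equimolar doses with matched drug loading. Most importantly, lower the dose in roughly threefold steps until the candidates diverge, and measure regrowth for six to seven weeks. A high dose can make them all look equally good.

Test the explanation by staining tumors for human IgG at 24–72 hours and measuring circulating antibody for three weeks or longer, since first-week exposure can look identical. Select for durable control at low doses together with tolerability.

R is not guaranteed to win. The supporting evidence is limited, does not cleanly separate affinity from epitope or format, and may not extend to sparse antigens, blood cancers or payloads without bystander activity.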